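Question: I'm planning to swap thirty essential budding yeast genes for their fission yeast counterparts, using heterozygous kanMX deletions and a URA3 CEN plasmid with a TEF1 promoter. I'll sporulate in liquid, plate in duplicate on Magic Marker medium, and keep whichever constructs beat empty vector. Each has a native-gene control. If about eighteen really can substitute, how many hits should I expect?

Best answer: Notice that your candidates have to do two things: work, and stand out from a negative control. Whenever detection requires that extra margin, feeble positives tend to get sorted with the failures, and duplicates can simply repeat the mistake.

For you, the margin is set by stray colonies on the selection plates, which probably conceal some partial rescue. You might see only about twelve hits and write off six good genes. That one-third loss is a loose empirical figure, and reports from other labs are mixed, so find out whether it applies at your bench. Native controls won't tell you. They can be missed too, and when they work they show only that strong rescue is visible.

Before calling anything negative, dissect it, along with its empty-vector and native controls. Put twenty tetrads on YPD and give them about a week. Add more until you have around fifteen Ura-positive, G418-sensitive spores, which suggests that about as many deletion spores got the plasmid.

Empty vector should never leave more than two survivors per tetrad. Look for a third, even a speck, and don't insist on four, because some spores get no plasmid. If you repeatedly find spores that resist G418, grow without uracil and die on 5-FOA, add that gene to your hits.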